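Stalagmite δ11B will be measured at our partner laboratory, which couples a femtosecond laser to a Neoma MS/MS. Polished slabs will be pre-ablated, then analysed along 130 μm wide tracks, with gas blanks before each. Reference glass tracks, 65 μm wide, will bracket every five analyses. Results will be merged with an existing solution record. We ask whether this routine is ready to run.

One step in it assumes that a correction obtained under one set of conditions holds under another. Where instrumental bias depends on those conditions, part of it survives the correction and looks like a real property of the sample.

Your calcite beam is twice as wide as your glass beam. With a nanosecond laser on this spectrometer, a wider sample beam raises carbonate δ11B, in transects as well as spots, whereas older instruments show a fall. The cause may be coarser aerosol, but that is untested, and femtosecond ablation produces different aerosol. I can therefore only suspect an offset, of unknown sign and size. It could pass for an environmental shift where the two records join.

Please revise before running. Choose the width from the lowest-boron calcite and use it on the glass too, within 10 μm, with the same fluence, repetition rate and mode. Start from equal widths rather than equal ablated mass, as that works best in the nanosecond case. Then hold the glass beam fixed and run a homogeneous carbonate in triplicate at smaller, equal and larger widths, in a session that resolves shifts below 1‰. Proceed once a secondary carbonate at matched width agrees with its accepted value.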